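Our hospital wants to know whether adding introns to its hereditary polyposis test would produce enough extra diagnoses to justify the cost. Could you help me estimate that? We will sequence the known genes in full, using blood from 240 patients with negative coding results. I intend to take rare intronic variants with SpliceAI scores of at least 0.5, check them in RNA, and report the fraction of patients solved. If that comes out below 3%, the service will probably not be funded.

Only variants scoring at least 0.5 can reach your RNA assay, so that cutoff limits the yield you can report. It removes about nine in ten known pathogenic human branchpoint variants. Any patients lost this way will count against funding, and confirming the survivors in RNA will not reveal the loss. Even a score of zero is compatible with severe missplicing, so add a route that ignores the score.

First, quality-check your GRCh37 or GRCh38 VCF and run BPHunter on it with no SpliceAI prefilter. Keep your planned route for other variant classes.

Second, collect rare substitutions and deletions affecting a mapped branchpoint or the two bases before it, which are positions −2 to 0. Use branchpoints 3–100 nucleotides upstream of acceptors. Such overlap recovers more than four in five pathogenic variants attributed to branchpoints.

Third, retain BPHunter scores of 3 or more out of 10. Lead with deletions of the whole motif and changes at 0 or −2. Favor sole branchpoints, or the first or second of no more than three, with a consensus match, multiple supporting sources and little population variation. Treat conservation as a bonus.

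Fourth, measure exon skipping and intron retention in patient RNA against controls. Nonsense-mediated decay can conceal the faulty transcript, so use exon trapping when a strong candidate looks normal. Do not count overlap alone as a diagnosis, because the limited RNA-seq evidence available shows no missplicing for many shortlisted variants.

Finally, classify the confirmed variants by your normal clinical criteria. Count each patient solved by either route once, and divide by 240. Give the hospital that combined yield, with its confidence interval and the assay costs of both routes, as the figure to compare with 3%.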